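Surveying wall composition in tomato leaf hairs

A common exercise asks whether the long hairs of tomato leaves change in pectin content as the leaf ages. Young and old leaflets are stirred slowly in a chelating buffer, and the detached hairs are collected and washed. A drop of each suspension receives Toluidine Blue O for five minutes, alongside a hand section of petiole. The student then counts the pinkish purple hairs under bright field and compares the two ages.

These counts cannot be interpreted until the staining time has been tested. A section exposes cut walls to the dye, whereas a whole hair may admit it slowly. Arabidopsis trichomes freed by gentle stirring should get about an hour, although vortexed ones color in five minutes, probably because damage lets dye in. That explanation is unproven, and tomato needs its own schedule.

Wash the hairs into phosphate-buffered saline. With a cut tip, combine 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye. Keep aliquots from each leaf age in the dark for 5, 30, 60 and 120 minutes, mount them in buffer, and count purple, faint and clear hairs separately. Adopt a time at which the purple fraction has leveled off for both ages. Any earlier reading may confuse permeability with composition.

Prepare a bead-vortexed aliquot to verify the dye, and treat another aliquot with Ruthenium Red. Red walls indicate that pectin is present despite pale toluidine staining. Suspect depletion only if both Ruthenium Red and the long incubation give weak color, and then confirm it chemically.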